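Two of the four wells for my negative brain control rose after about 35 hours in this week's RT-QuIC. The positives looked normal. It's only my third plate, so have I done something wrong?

Probably not. Late rises in negative wells are common and are often the substrate converting by itself. Still, two of four would meet many labs' definition of a positive, so check your protocol's time limit. If 35 hours falls inside it, repeat the plate before trusting the results. If it falls outside and the controls were flat until then, the run can stand.

There are three causes worth considering:

- Spontaneous conversion is likeliest if the rises came long after the positives. Thaw fresh substrate, filter it as your protocol specifies (usually 100 kDa), avoid vortexing it and check the SDS concentration and temperature.
- A little positive material may have carried over, especially if those wells were near the positives. Use filter tips, load negatives first and leave a gap between the groups.
- Evaporation is likely if they were edge wells or have lost volume. Press the seal down firmly all round.

Next time, run the old negative aliquot, a fresh one and diluent alone, with eight wells each. If only the old aliquot rises, discard it as contaminated. If both brain samples rise, try a further tenfold dilution or another negative brain. If the diluent wells rise too, replace the buffers and then the substrate lot.

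Ask a colleague how their negatives behave with this lot, as 35 hours may be familiar to them.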